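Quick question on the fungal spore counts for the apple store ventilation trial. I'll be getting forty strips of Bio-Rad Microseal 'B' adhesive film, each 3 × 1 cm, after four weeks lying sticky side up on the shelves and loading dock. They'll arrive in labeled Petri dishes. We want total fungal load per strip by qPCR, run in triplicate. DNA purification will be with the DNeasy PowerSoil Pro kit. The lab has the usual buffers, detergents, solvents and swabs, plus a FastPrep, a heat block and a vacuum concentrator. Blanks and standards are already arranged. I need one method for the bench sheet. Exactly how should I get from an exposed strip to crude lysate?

The step most likely to bias these counts is getting spores off the adhesive. A detergent wash or swab would recover an unknown fraction, which could differ between dusty dock strips and cleaner shelf strips and masquerade as a ventilation effect. Solvent stripping is not clearly better, because the adhesive may swell into a gum that encloses the spores again on drying. Lysing on the film avoids that transfer, since only the DNA has to come away.

Size is no obstacle. A 3 × 1 cm strip fits lengthwise in a 2 mL bead tube, so there is no need to subsample a patchy deposit. Orientation does matter. Loose clippings can stick face to face and hide spores, whereas a whole strip curved against the wall leaves its collecting surface open.

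The strongest objection is that beads will stick to the glue and cushion that surface. Wetting the strip first should reduce this, and settled spores should lie mostly at the surface, within reach of buffer and impacts. Some loss remains plausible, and ordinary qPCR standards will not reveal it. Heat alone would leave tough spores intact, so beating is still necessary. Dust and adhesive residues worry me less, given the kit's inhibitor removal and column washes.

Tip the beads out of a PowerBead Pro tube into a sterile tube. Insert the whole strip, backing against the wall, add 800 µL CD1 and return the beads. Heat at 65 °C for 10 minutes. FastPrep twice for 40 seconds at 6 m/s, cooling between runs. Spin at 15,000 × g for one minute and take the supernatant into the CD2 step. I am fairly confident in comparisons between strips, less so in absolute recovery.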